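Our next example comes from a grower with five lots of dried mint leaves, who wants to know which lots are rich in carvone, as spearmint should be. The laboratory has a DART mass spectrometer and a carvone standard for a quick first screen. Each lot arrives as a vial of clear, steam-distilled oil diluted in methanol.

The natural first move is to dip a sealed glass capillary and pass it through the gas, and here that is correct. Dried leaves or powders placed in the stream can shed into the inlet, which is why they benefit from a filter-paper cone. These leaves stayed behind in the still, so nothing is left to crumble. Dip lightly, let the methanol evaporate so that no droplet remains, and promptly expose the film. Compare the spectrum with the standard, and run a clean capillary between lots.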